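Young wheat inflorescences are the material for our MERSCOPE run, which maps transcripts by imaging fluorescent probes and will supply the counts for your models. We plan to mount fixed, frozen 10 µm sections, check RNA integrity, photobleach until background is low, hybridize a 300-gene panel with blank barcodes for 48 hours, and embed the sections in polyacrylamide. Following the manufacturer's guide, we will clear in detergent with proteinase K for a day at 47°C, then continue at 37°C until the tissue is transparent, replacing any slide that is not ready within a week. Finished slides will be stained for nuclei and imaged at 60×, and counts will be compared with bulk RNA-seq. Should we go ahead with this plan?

Photobleaching and a 48-hour hybridization both give RNA time to degrade after your integrity check. However, the tissue is fixed and each transcript is covered by many probes, so occasional breaks cost little, and I would keep both steps. Residual plant fluorescence could be mistaken for transcripts, but steady background rarely reproduces a barcode across imaging rounds, and your blanks will estimate how often it does.

The clearing step needs more thought. Detergent removes lipids and proteinase K removes proteins, which is enough to make most animal tissue transparent. Wheat also has walls of cellulose and other polysaccharides, which neither reagent digests. Those walls differ in refractive index from the surrounding gel, so they can keep scattering light after clearing has done all it can. A section could therefore remain visible or cloudy indefinitely and still image well, since the light only has to cross 10 µm.

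That makes transparency a doubtful test of readiness, and your plan also uses it to decide which slides survive. You could hold good sections in warm detergent for a week, giving the gel more opportunity to lift, then discard them and get the same result from their replacements. If some do pass, they may be the youngest, with the thinnest walls, which would skew the developmental stages reaching my models. Blank barcodes would not reveal that selection, and a broad correlation with bulk RNA-seq could easily survive it.

I would go ahead only after dropping the rule that slides must turn transparent or be replaced. I am sure the walls will remain, and think there is a considerable risk that they would make you reject usable slides. Clear for a fixed period instead, such as the day at 47°C and one more at 37°C. Then image one slide even if it still looks cloudy, and let sharp nuclei, distinct spots and a low blank rate tell you whether to run the rest.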